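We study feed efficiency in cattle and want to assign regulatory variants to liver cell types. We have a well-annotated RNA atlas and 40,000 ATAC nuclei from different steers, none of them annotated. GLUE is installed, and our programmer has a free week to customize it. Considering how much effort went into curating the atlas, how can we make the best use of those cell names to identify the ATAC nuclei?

Use the names after integration. Run standard, unsupervised GLUE on gene and peak counts with its peak–gene graph. Then fit a 30-nearest-neighbor classifier on the RNA embedding and predict the ATAC nuclei.

Don't spend the week adding an RNA-label loss. It can tidy RNA clusters, but usually fails to improve transfer, and GLUE tends to lose accuracy even for shared types. Cattle liver could be an exception, but demonstrating that requires independently annotated ATAC nuclei from held-out animals and a gain beyond seed variation. Without those annotations, keep the default.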